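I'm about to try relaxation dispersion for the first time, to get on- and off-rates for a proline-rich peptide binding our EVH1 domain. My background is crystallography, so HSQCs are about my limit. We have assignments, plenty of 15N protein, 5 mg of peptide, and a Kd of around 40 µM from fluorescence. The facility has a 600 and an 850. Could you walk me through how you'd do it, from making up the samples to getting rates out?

I'd run 15N CPMG on protein that is about 5% bound. First titrate peptide into 100 µM protein, up to about 2 mM, to get the bound shifts and confirm the Kd. Use a pH-matched stock quantified by amino acid analysis or UV, since weighing is unreliable.

Make 0.5 mM protein with 27 µM peptide and 5% D2O, plus a peptide-free control. Ask the facility for constant-time CPMG with a 40 ms delay, about 15 frequencies from 25 to 1000 Hz, three duplicates and a reference plane. Allow a day or two per magnet, with temperatures calibrated to match.

Try just the lowest and highest frequencies first. Binding-site peaks should be stronger at the highest, but only with peptide present. If nothing changes, exchange is probably too fast, as is common with proline-rich peptides. Cool to 5 or 10 °C and remeasure the Kd, or fall back on R1rho or titration lineshape fitting.

Convert intensities using R2eff = −ln(I/I0)/T, where I0 is the reference and T the delay. Fit both fields globally to two states in ChemEx or relax for the exchange rate, kex, and bound fraction, pB. Then koff = kex(1 − pB) and kon = koff/Kd. Before trusting them, check that pB and the fitted shift differences agree with your titration. If pB is too low and binding-site peaks stayed weak near saturation, motion within the complex may be raising the bound R2, which the usual fit assumes equals the free R2. Refit with separate R2 values and pB fixed from your Kd and concentrations, and report koff from both fits.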